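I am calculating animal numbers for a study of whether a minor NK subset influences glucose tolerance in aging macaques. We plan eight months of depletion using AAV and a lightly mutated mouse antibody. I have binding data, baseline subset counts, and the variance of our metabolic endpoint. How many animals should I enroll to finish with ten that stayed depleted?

Divide ten by the probability of sustained depletion, then allow for ordinary attrition. Borrowing that probability from heavily mutated HIV antibodies could greatly inflate enrollment, because mouse variable domains need not provoke clearance. Estimate it by piloting your unaltered domains on rhesus IgG1-LS with three miR-142 target sites. Use intramuscular AAV9 at 3 × 10^12 genome copies/kg in seronegative animals, with no immunosuppression. Success in most animals is plausible but weakly established, so provisionally cost ten to twenty and revise after following the pilot for eight months.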